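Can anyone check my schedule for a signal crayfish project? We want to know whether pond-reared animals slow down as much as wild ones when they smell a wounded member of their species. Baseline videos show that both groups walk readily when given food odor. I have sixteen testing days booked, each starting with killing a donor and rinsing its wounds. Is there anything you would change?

I would first find out whether one frozen batch could supply the project. With sixteen separate donors, you cannot tell an unusual donor from an unusual day. In northern crayfish, wound rinse still works after roughly a month frozen, even at one donor per 10 L of working solution. However, reports on freezing disagree, and your species needs its own check.

Chill at least three animals of mixed sex for ten minutes, then kill them by splitting the midline. Section each through both claw palms and three abdominal joints, washing every exposed face with 10 mL of water. Combine, filter and freeze straight away at −20°C in daily portions.

Now pilot thawed rinse, freshly prepared rinse and plain water. Dilute both rinses tenfold and give 20 mL per 10 L of tank water. Test at the dilution you intend to use, since excess cue can conceal lost potency. Compare the proportional change in time moving, (after − before)/before.

If both rinses suppress movement similarly relative to water, thaw one portion daily and use it within about 3.5 hours. Keep running water controls to catch any fading.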